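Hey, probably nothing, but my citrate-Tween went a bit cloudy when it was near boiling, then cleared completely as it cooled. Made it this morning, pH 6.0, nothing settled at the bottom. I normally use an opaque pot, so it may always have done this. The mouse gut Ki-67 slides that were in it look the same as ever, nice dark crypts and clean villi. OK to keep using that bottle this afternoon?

Yes, keep using it. Tween 20 has a cloud point near boiling, where it becomes less soluble and separates into tiny droplets that redissolve on cooling. It has very probably always done this in your opaque pot, and your dark crypts and clean villi show that retrieval is working as usual.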